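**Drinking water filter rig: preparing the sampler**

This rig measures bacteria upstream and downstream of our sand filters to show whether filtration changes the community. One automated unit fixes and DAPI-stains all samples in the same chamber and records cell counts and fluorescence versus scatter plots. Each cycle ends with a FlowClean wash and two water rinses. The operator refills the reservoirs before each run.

1. Mix 5 mL FlowClean with 495 mL ultrapure water. Use this 1% solution because 10% or undiluted cleaner can alter fingerprints, and undiluted cleaner barely outperforms water at removing cells.
2. Wash the entire sample path every cycle, then rinse twice with ultrapure water, since residue probably damages incoming cells.
3. Allow for about 1–4% carryover, well above 0.1%, because upstream cells can inflate the next downstream count.
4. Check stained blanks after samples and compare plots with manual preparations, since this recipe has had little testing across organisms.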